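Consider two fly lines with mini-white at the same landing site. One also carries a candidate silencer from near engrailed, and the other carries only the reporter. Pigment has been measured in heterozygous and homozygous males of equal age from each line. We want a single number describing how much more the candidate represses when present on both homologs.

Let control heterozygotes make pigment P and control homozygotes make gP. The gain g depends on the site and can greatly exceed 2. Suppose the fragment divides pigment by r in heterozygotes and by a further factor s in homozygotes. Test flies then make P/r and gP/(rs).

The test heterozygote/homozygote ratio is s/g, and the control's is 1/g. Dividing the first by the second isolates s, which indicates pairing-sensitive silencing when clearly above 1. Assuming a doubling instead yields 2s/g, understating silencing whenever g exceeds 2.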